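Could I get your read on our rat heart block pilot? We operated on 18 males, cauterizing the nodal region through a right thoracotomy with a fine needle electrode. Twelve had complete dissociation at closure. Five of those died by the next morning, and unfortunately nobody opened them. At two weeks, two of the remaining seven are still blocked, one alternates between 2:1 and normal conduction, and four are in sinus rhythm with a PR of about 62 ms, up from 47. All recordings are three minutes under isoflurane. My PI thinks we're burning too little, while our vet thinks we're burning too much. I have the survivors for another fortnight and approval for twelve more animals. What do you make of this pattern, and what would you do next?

My best bet is that you're burning slightly off target. Block that recovers with a longer PR suggests a partly injured node, temporarily silenced by edema. The deaths don't prove overburning. An energized needle tends to stick and tear the heart on withdrawal, so suspect bleeding, though a slow escape rhythm or pneumothorax could also explain them. I wouldn't raise the power yet.

Start with the survivors:

- Record awake ECGs, ideally overnight, because isoflurane slows conduction and three minutes misses intermittent block.
- At endpoint, serially section the AV junction in all seven and stain with trichrome. Substantial scar beside the conduction axis means poor aim, while a small, centered scar supports your PI. Aortic or extensive septal damage supports your vet.

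Then use the twelve in groups of four, changing one lesion variable at a time:

- Rehearse on cadavers, then try a polished, blunt 0.8 mm tip resting on the surface between the fat pad and aorta, without touching the aorta. Lasting block doesn't require penetration. Results vary between labs, so check bleeding and two-week block against an insulated needle with a depth stop.
- Require 20 to 30 minutes of sustained block before closing, allowing one brief repeat burn if conduction returns.
- Check hemostasis, evacuate the chest, and provide warmth and overnight ECG monitoring with agreed humane endpoints.
- Necropsy every death. Progressive slowing with a clean chest argues for temporary pacing or isoproterenol, planned with your vet.

If placement remains unreliable, record through the electrode and burn where you find a His potential.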